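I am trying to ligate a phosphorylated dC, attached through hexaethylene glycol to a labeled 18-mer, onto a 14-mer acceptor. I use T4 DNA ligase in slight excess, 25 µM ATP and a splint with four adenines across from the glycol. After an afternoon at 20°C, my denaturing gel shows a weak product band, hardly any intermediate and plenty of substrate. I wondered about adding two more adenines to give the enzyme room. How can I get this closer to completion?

Shorten the spacer to two thymidines and keep your other conditions. Unpaired splint bases must fit within the tether's reach or loop out. Your tether typically spans about 19 Å, which matches two bases. Four stacked adenines span about 26 Å and resist looping, and six would nearly stop the reaction. If you ever need six positions, use thymidines, which loop more readily and should give tens of times more product than adenines. This explanation is inferred from yields and geometry, so confirm the improvement with a time course beside your current splint.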